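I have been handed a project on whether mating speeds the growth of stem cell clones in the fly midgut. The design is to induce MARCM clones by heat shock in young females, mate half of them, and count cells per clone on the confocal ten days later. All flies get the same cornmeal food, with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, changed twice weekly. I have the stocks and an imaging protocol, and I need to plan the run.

A clone grows as its founding stem cell divides, whatever prompted the divisions. Mating is one prompt, but microbial stress is another and can be just as strong. My virgin vials may grow a microbial slime even on preserved food, probably because they have no larvae churning the surface. That would enlarge my control clones and could shrink, erase or reverse the mating effect. Counting more clones would only measure the bias more precisely.

I will therefore work in this order.

1. I will pilot heat-shocked virgins at the planned density, temperature and transfer interval, looking daily for a glossy or sticky film.
2. If it appears, I will double Nipagin to 3 g/L for both groups, with matched solvent, and confirm clean surfaces, normal survival and normal egg laying.
3. I will transfer everyone every one or two days, shortening the interval if film persists.
4. I will log surfaces at each transfer, commit now to excluding slimy vials, and report exclusions by group.
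5. I will pair clone sizes with phospho-histone H3 counts at fixed times after mating, and calculate mated/virgin ratios with vials as replicates.

Full renewal takes roughly four weeks, so my virgins should show few mitoses and modest clones. If the groups match, I need to look at absolute values and repeat both under the old and new conditions. Smaller virgin clones and an emerging gap would implicate husbandry. If both stay low on clean food, I will check mating success, timing and a responsive strain. I can only report no appreciable effect with a clean baseline and a confidence interval that excludes a meaningful change.

The doubled dose rests on bench experience, so my pilot has to justify it. Nipagin also alters the microbiota, and I will leave the recipe alone if vials stay clean and virgin renewal is low.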